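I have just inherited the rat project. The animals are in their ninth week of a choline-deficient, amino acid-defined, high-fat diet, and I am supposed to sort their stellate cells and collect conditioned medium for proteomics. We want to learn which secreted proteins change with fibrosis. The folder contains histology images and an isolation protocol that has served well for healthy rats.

In mice, this diet can mean contaminated preparations despite clean handling, probably from gut bacteria inside the liver. Filtering won't help with that. Rats may differ, so I'll first monitor diet, chow and buffer-only wells daily.

For both groups, every buffer from digestion onward gets 200 U/mL penicillin, 200 µg/mL streptomycin and 70 µg/mL gentamicin. I can't assume sterility, so the medium needs antibiotics too.

I also shouldn't expect only droplet-depleted cells. Any fragile, droplet-filled, green-autofluorescent ones could be stellate cells, so I'll check desmin, CD45 and F4/80.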